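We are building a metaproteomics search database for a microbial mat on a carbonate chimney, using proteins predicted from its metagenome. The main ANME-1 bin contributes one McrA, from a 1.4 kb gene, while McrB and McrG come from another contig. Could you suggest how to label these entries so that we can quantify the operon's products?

Establish which locus that McrA represents first. It may be a truncated second copy, while the operon's version escaped prediction at a contig break.

Translate the DNA from mcrG to the contig end in all six frames and compare it with full-length ANME-1 McrA. Also check the short gene for flanking XerC/XerD-type integrases. Together, a remnant and those neighbors justify two provisional entries, labeled "partial operon McrA" and "separate truncated McrA." Their similarity means that many peptides won't distinguish them. Support comes from MAGs alone, so confirm the layout with long reads.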